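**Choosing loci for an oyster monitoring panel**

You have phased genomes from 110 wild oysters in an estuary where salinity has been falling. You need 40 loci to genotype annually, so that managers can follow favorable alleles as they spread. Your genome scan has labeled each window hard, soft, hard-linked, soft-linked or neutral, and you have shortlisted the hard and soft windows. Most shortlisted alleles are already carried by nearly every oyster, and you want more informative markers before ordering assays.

**Likely cause:** If the classifier learned only completed sweeps, your shortlist omits many of the alleles worth monitoring. Partial hard sweeps mostly receive linked labels, even when perfectly centered, probably because one common haplotype among diverse others resembles the edge of a fixed sweep. They are rarely called soft, so searching the soft calls will not rescue them.

**Remedy:** Repeat the scan before choosing markers. The first step matters most.

1. Expand to nine classes by adding partial hard, partial soft, and a linked version of each. Generate about 2,000 simulations per class under the oysters' inferred history.
2. Split each region into 11 subwindows. Put the sweep in the sixth, or in a random flanking subwindow for linked classes.
3. Sample partial sweeps' final frequencies uniformly between 0.20 and 0.99. Let soft sweeps start at frequencies up to 0.20.
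4. Impose your missing-site masks and estimated rate of ancestral-allele misassignment.
5. Calculate diversity, frequency-spectrum and linkage statistics, plus iHS and SAFE summaries from the phased haplotypes. Alone, iHS summaries locate targets poorly.
6. Normalize each statistic across subwindows, place related statistics in adjacent rows, and train a convolutional network.

**Verification:** Results are mixed across laboratories, and the benefit may not carry over to oysters. Build held-out confusion matrices for the old and new models, separating every sweep type and position. Look for recovery of most partial hard sweeps with little change in the original classes. If the panel needs alleles near a particular frequency, simulate that frequency separately.

**Panel design:** Rescan and choose segregating markers from the partial-sweep windows. Inspect their neighbors too, since some positional confusion persists. Expect to miss about half of partial soft sweeps, and expect lower accuracy wherever diversity is very low. Before ordering, examine candidates for balancing selection and introgression, either of which can attract partial-sweep calls.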